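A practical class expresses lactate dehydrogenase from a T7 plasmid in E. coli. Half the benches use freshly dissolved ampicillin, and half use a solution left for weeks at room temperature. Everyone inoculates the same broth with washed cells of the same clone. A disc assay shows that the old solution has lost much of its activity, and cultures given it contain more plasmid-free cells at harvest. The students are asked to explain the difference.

Question 1. When is it unsafe to credit better retention to longer selection?

Answer. It is unsafe when the drug lasts longer because cells make less β-lactamase. Reduced burden could then explain the gain, so an antibiotic-free comparison is necessary.

Question 2. Does that concern apply to this class?

Answer. It does not, because every bench used one clone with an unchanged marker.

Question 3. How should the students proceed?

Answer. They should compare retention, calculated as selective colonies divided by plain colonies, and attribute the shortfall to weaker selection from degraded ampicillin.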